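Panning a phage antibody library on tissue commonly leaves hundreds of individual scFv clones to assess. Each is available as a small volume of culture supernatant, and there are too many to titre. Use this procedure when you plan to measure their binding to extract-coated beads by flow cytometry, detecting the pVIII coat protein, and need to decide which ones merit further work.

Supernatants differ widely in phage content, and some phage adhere to beads whatever they display. The familiar sequence of binding, washing and staining can therefore reward yield. Postponing the wash until after the primary antibody can keep background low across titres while leaving binders visible.

1. Attach the extract covalently to 300 nm carboxyl magnetic beads. Verify with antibodies against known components that antigen is accessible.
2. Take a dilution series of phage without scFv through the steps below, both with and without a wash before the primary. Span your expected titres, such as 10^8 to 10^10/mL. Adopt the version whose baseline changes and scatters least, because all wells will share a cutoff. Add a known binder if you have one, to reveal any loss of sensitivity.
3. Leave 40 µL of beads, holding about 200 ng of protein, in 100 µL of supernatant overnight at 4°C so that binding can develop.
4. **Put mouse anti-pVIII into that same mixture at 1 µg/mL, without removing anything.** Shake for one hour at room temperature. Even a spin to remove the supernatant can bring back background at high titres. The likely, though untested, reason is that unbound phage capture antibody that would otherwise label adherent phage.
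5. Pellet at 8,000 × g for 10 minutes, or as your beads and plates require. Remove the liquid and wash once in PBS to clear unbound phage and antibody.
6. Label with about 4 µg/mL fluorescent anti-mouse antibody to reveal the retained primary, and take the geometric mean of 10,000 events.
7. Express each value relative to the mean of the control series. A twofold ratio is a usable, arbitrary threshold.
8. Titre, sequence and test positives on sections, since signal also reflects yield, display and antigen abundance.

Experience with this order is limited to one system. Let step 2 decide for other beads, titres or washes containing blocker or detergent, and repeat it whenever you use more primary.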